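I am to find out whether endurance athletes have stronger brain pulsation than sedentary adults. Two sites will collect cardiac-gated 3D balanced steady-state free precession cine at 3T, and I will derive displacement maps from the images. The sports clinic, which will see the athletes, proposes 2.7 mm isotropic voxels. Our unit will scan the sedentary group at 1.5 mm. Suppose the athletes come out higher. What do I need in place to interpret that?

My first thought is that the clinic's big voxels would wash out some motion, so a higher value in athletes would be all the more convincing. That is backwards for the analysis I'll be using. With 3D q-aMRI, phase-based optical flow on human brain cine gives larger displacements when the voxels are coarser than about 1.8 mm. The proposed design could hand me the expected result even if training makes no difference.

Why would it read high? The likely explanation is partial volume. The estimator takes brightness to travel unchanged with the material, and voxels containing both tissue and fluid may break that assumption.

Could I deal with it in processing? Padding to one matrix and smoothing over equal physical distances leave the increase in place. The amount of the increase isn't established, so I have nothing to subtract. And with every athlete at one voxel size and every control at the other, a regression could not separate protocol from group. I have to settle this at the scanner.

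First, I'll ask both sites to acquire at 1.5 mm isotropic. That sits inside the 1.2 to 1.8 mm range in which the motion fields look consistent, and our unit already uses it.

Second, I'll check the acquired voxel size of each scan as it arrives. Anything taken at 2.7 mm stays out of the comparison, and I'll request a repeat.

Third, I'll process all the scans here, with a common matrix, one smoothing distance in millimetres and the same filter settings.

Fourth, I'll extract the same regional summaries in millimetres for everyone and compare the groups on those. The report will call them apparent displacements and state the resolution.

The first step carries most of the weight, so I'm sending the clinic our 1.5 mm protocol before they schedule anyone.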